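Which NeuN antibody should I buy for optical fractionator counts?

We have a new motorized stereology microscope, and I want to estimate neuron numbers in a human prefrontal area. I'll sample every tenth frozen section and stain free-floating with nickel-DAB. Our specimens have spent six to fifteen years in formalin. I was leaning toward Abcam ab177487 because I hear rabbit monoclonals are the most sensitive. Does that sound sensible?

**Best answer:** Buy mouse monoclonal ab104224 and start at 1:5,000 with hot citrate retrieval. Stereology cannot count unstained neurons, and ab177487 can miss almost all of them after five years in formalin, despite working at one. What counts is success in similarly aged specimens, and ab104224 can manage about two decades.

Labs don't all get the same results, so check your shortest and longest fixations against adjacent Nissl sections for neuronal presence. Also balance any groups by fixation duration, as NeuN, Nissl and Iba1 generally get fainter while GFAP sometimes gets darker.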